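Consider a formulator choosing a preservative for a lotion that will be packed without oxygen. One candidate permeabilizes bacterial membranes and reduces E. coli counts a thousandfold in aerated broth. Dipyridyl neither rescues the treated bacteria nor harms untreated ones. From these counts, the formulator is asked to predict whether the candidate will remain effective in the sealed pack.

Colony counts record survival without revealing whether a chelator suppressed radicals. Although harmless alone, dipyridyl can amplify a membrane-active compound's radical signal, DNA damage and lethality. Other compounds show protection, so each needs testing.

Before predicting, measure counts and hydroxyphenyl fluorescein fluorescence for preservative and solvent at 0, 250 and 500 µM dipyridyl, with dye-free controls and three independent cultures. Absent rescue is informative only if fluorescence falls in co-treated cells. Then compare aerobic and anaerobic killing without chelator, using anaerobic starters and oxygen-purged medium. Base the prediction on that comparison, and confirm it in the lotion.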